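A flask of *Pseudomonas putida* in neutral phosphate medium with ferric chloride fills with pyoverdine, the pigment these bacteria use to scavenge iron. Adding more cannot reveal that the pigment stimulates its own production. That effect emerges with fresh ferrous sulfate, which keeps untreated cells from making much.

Tobacco cell lysate, similarly, can put azido-phenylalanine into protein without the engineered enzyme meant to load it onto transfer RNA, probably by using its own enzymes. In both cases, the control already has what the experimenter meant to provide.

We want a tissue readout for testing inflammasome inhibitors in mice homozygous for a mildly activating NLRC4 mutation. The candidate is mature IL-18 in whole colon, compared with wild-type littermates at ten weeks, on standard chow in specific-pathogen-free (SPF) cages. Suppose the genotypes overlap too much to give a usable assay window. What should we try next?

Before adding animals, ask what else drives the readout. An input that is already abundant leaves little for an extra dose to do. Here the mutation is the addition, while gut commensals correspond to the homemade pigment and the lysate's enzymes: they induce IL-18 in both genotypes. The overlap probably understates the mutation's effect, and we could discard a useful line.

Try the comparison germ-free, where wild-type IL-18 nearly disappears and the mutant's can persist. Changing housing does more than lower a baseline, however. Some mutations may need microbial ligands, so keep SPF groups too.

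1. Measure serum IL-18 in the existing colony, since an excess helps justify rederivation.
2. Have heterozygous embryos transferred into germ-free foster mothers, then intercross the offspring. Allow several months, and verify sterility by culture and 16S PCR.
3. Assay whole colon from both genotypes under both housing conditions together, matched for age and sex.
4. Confirm that germ-free wild types fall far below SPF wild types.
5. Adopt the germ-free readout only if mutants show a stronger 18 kDa cleaved band than their littermates.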